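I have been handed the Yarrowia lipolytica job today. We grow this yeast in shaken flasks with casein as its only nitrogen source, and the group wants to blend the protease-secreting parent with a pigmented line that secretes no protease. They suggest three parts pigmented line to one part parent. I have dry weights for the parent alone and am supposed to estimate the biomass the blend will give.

My first thought is to keep the parent's yield and allow a longer lag. But nitrogen comes only through the protease, and the pigmented cells will consume it without contributing enzyme. They could leave too little for the parent to multiply.

I need their starting fraction, which is non-producer density times inoculum volume, divided by total cells added. Here it is 0.75. Bacillus on protein can fail to grow measurably at around 0.8. A permeable divider would offer no protection, since I would still have to count cells on both sides.

I cannot borrow that threshold for a yeast, though. The evidence across organisms is mixed, and some blends finish level with pure producers or ahead of them.

So I will set up fractions of 0, 0.1, 0.25, 0.5 and 0.75 in identical flasks at three casein concentrations. Each gets followed to its own plateau, however early the parent finishes. I will record total dry weight and the pigmented line's final share divided by its initial share, since it could gain ground while the harvest shrinks. Parallel ammonium flasks will show whether both lines are otherwise healthy.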